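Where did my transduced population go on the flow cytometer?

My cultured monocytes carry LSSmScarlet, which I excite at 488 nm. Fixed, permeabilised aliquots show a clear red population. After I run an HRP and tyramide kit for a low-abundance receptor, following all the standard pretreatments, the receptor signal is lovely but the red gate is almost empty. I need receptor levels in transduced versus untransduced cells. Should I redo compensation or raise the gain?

Look first at whether those pretreatments include a peroxidase block. Fifteen minutes in 0.3% H₂O₂ at room temperature can be enough to abolish LSSmScarlet fluorescence. Quenched cells fall into your untransduced gate, and neither gain nor compensation will sort them out. The sturdier LSSmScarlet2 and LSSmScarlet3 are vulnerable too.

Repeat with fresh cells, no peroxide, and a far-red fluorescent secondary. If the receptor is then undetectable, try tyramide without the block. Monocytes have their own peroxidase, so include a tube given tyramide but no HRP conjugate. Develop briefly, as the amplification buffer carries about 0.0015–0.003% peroxide and it is unclear how well the reporter tolerates that.

If that tube shows you must block, gate on an antibody validated against LSSmScarlet, from a different host species than the receptor antibody. Make sure it still binds after treatment.

To validate a native gate, run starting, buffer-only and fully processed aliquots at the same settings. Divide the background-subtracted red signal after processing by the starting value, and check that the positive percentage and its dim tail are preserved.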